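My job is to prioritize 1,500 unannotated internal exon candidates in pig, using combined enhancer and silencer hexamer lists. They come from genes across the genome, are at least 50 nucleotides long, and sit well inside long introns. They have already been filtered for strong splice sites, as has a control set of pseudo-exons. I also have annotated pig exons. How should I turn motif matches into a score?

Weak splice sites would be the usual concern, but the filter has dealt with those.

What remains is that each candidate comes with a different setting. Any tally confined to a small window partly reports the composition of the larger region, so ranking windows can amount to ranking regions. If I tally inside candidates alone, I expect unspliced segments in silencer-poor introns to rise too high, while true exons that form a dip in silencer-rich sequence sink. We'd spend our validation effort in the wrong places.

Human exons have more enhancers and fewer silencers than their adjacent introns, whereas pseudo-exons mostly resemble theirs. Scoring that contrast beats exonic density, especially for silencers, and is worth testing in pig.

For each list I'll calculate (De − Di) / max(De, Di). De is the motif-covered fraction of the exon, minus 3 nucleotides at either end. Di is the covered fraction of two pooled 100-nucleotide flanks, set back 20 nucleotides upstream and 6 downstream. Overlapping matches count once per position. I'll favor positive enhancer and negative silencer values, provided that cross-validation on the pig exons and controls shows an improvement over De alone.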